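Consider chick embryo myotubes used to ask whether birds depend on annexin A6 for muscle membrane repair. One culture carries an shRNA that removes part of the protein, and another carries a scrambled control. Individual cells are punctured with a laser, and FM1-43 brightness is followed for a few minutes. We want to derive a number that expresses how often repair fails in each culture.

Dye enters until resealing, but partial depletion can produce intermediate curves. Among N wounded cells, F clearly fail and U are unclassifiable, placing failure between F/N and (F + U)/N. Because U can approach N/2, we need another observation.

Unrepaired cells tend to die and detach. Therefore, map cells on gridded glass, count the M missing after one hour, and compare M/N between cultures. Introduce shRNA after differentiation starts, since depletion may block fusion.

Evidence across laboratories is mixed, so confirm that unwounded cells stay and attached cells are alive.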